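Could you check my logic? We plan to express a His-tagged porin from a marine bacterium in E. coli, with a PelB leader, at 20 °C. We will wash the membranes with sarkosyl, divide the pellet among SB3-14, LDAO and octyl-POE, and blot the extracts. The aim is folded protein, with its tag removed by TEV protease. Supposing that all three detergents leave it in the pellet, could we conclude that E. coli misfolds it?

Your three tests all sit downstream of one treatment. When samples share a preparatory step, their agreement may reflect what that step did, and says less about the starting material than it seems to.

Here the shared step is the sarkosyl wash. It can leave a recombinant porin insoluble in a detergent that would have extracted it from untreated membranes. The evidence is limited to one protein and the mechanism is unknown, but you could end up abandoning a construct that folds perfectly well. A fourth detergent on that pellet wouldn't settle it.

So no, you would need to try direct extraction first. Keep some total membranes away from sarkosyl, and rotate portions overnight at 4 °C in 1% SB3-14 or 5% Elugent, alongside washed portions. Spin for an hour at 100,000 × g, and blot equivalent amounts of every supernatant and pellet, including the wash. If the porin dissolves, purify it and judge folding by gel filtration and by unheated versus boiled gel samples. Test cleavage before choosing the detergent, because TEV can be inactive in SB3-14 yet work in Elugent.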